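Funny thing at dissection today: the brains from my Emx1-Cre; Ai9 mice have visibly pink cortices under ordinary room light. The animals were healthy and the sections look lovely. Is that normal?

Yes, that's normal. Ai9 expresses tdTomato from a strong CAG promoter, and Emx1-Cre recombines in the progenitors of nearly all excitatory neurons and many glia in the cortex and hippocampus. That adds up to enough protein to see by eye, because tdTomato absorbs green light and makes the tissue look pink. It's especially obvious after perfusion clears the blood. With healthy animals and good sections, there's nothing to fix.

A few things are worth knowing with a signal this bright:

1. The colour is a handy check on recombination. You should see a pink cortex against a much paler cerebellum. A uniformly pink brain and body would suggest germline recombination, which can occur with Emx1-Cre, so keep Cre and the reporter in separate parents where you can.

2. Native fluorescence is usually plenty, so you can skip the anti-RFP antibody. Store tissue in the dark and keep exposures short.

3. The signal can bleed into neighbouring channels. Put weak antigens in far red, acquire sequentially, and check a section without antibodies at the same settings.

Expect red fibres in the striatum, thalamus and pyramids too, since tdTomato fills cortical axons all the way to their targets.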